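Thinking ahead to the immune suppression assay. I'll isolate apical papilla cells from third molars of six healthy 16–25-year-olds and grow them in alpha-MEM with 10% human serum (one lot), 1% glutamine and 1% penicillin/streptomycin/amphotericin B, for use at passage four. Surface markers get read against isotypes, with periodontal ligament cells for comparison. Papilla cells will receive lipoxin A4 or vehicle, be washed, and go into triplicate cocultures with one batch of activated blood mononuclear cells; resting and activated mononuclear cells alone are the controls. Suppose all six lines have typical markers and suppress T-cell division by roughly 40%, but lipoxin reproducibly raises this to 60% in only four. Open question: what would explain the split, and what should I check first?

Papilla cells restrain T cells largely through inducible mediators such as IDO and prostaglandin E2, while lipoxin A4 signals mainly through ALX/FPR2. Standard identity markers report on neither system. Since the cells are washed before coculture, the extra suppression should reflect a change in the papilla cells themselves.

Could two lines simply have aged in culture? Passage four is early for cells from such young donors, all six share the same passage and serum lot, and the nonresponders retain their full 40% baseline suppression. That makes culture ageing an unlikely explanation.

The split most likely reflects donor differences in lipoxin responsiveness, through receptor abundance, downstream coupling or lipoxin inactivation. I'll first compare ALX/FPR2 across all six lines by flow cytometry, backed by qPCR. Low expression in just the two nonresponders would fit, and blocking the gain with WRW4 during pretreatment of the other four would support receptor dependence. If expression is similar, I'll run a lipoxin dose response, measuring early ERK or Akt phosphorylation and then kynurenine and prostaglandin E2 in coculture.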